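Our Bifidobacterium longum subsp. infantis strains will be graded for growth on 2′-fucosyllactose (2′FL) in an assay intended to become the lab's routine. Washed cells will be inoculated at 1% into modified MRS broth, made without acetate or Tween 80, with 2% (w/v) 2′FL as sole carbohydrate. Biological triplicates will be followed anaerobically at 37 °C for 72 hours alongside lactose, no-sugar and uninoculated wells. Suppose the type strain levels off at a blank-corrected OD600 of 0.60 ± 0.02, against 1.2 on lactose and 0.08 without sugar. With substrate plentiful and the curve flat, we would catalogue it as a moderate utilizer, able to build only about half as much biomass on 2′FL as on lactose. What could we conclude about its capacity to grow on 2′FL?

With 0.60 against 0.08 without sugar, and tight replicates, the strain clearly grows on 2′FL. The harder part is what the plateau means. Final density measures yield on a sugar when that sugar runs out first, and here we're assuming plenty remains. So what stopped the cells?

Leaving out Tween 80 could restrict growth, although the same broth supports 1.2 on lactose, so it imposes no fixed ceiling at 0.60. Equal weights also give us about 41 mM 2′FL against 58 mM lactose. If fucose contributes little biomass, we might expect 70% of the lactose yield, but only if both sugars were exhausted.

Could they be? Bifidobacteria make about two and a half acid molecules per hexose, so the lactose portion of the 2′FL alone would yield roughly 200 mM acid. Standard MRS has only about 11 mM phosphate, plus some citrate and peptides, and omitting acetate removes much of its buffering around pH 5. Still, that's the acid they could make, and we don't know that they've made anything like it. I should ask what would happen if we simply gave them less 2′FL. If acid sets the ceiling, the density should hold near 0.60 until sugar becomes limiting, then drop. If the heavy dose is itself holding them back, the density should first climb.

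No amount of arithmetic will tell us which. It took measurement to show that yield can fall as 2′FL rises, with 2% giving only around half of what a lower dose supports. That hasn't been established widely, and the mechanism is unknown, so we need our own curve.

I'd run 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% on the type strain and a few others, with the same controls and 72-hour readings. I'd leave the broth unchanged, since adding buffer at the same time would confuse the cause of any improvement. Then we can confirm the best concentration in an independent run and grade there.

For now, we can say that it uses 2′FL and reaches 0.60 on 2%. We can't call it moderate, because with less sugar it might come close to its lactose density.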